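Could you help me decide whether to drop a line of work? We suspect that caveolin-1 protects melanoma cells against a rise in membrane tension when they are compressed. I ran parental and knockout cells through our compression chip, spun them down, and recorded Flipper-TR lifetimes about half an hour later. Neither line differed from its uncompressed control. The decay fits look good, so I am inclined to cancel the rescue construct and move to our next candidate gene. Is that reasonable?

Hold off on cancelling. Half an hour is long enough for both lines to recover, so your data could look the same whether or not caveolin-1 matters. You need the state just after compression, and prompt fixation of prestained cells can preserve a readable lifetime difference.

First, load both lines with 1 µM Flipper-TR for 40 minutes at 37 °C while they are alive. Keep an uncompressed portion of each. Collect brief fractions from the chip, fixing one at once and another ten minutes later, then adjust that recovery time with a time course. Above all, skip the spin before fixing and match the delay between genotypes. A line fixed later can falsely appear protected.

For each genotype, also put stained cells in normal and half-strength PBS, roughly 274 and 137 mOsm. Fix before the swelling subsides, keeping those buffer strengths. Use 4% paraformaldehyde for 15 minutes at room temperature throughout, and wash twice.

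Next, attach the cells to poly-L-lysine glass and record equatorial sections at matched times after fixing. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and keep each cell's photon-dominant lifetime, ordinarily the longer one. Look through the maps for local high patches too.

Subtract each line's own fixed, uncompressed baseline before comparing responses, since the knockout could alter lipid composition. Leave your earlier live values out of this comparison, and don't calculate absolute tension.

Now you can decide. A reproducibly larger rise in the knockout, fading with recovery, justifies the rescue. Similar rises with working controls weaken the case, though fixation may hide a small difference. If either line's swollen cells fail to exceed its isotonic cells, fix earlier or measure live before abandoning the gene. That check matters because the technique has had little validation, and signal retention could differ between your lines.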